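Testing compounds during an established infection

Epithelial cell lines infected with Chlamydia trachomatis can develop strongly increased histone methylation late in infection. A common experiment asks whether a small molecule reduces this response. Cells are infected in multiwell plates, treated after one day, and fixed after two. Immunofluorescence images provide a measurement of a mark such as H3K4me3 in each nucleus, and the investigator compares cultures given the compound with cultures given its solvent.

The significant detail is that treatment begins midway through infection, while the readout depends on metabolism. In HeLa cells, renewing the medium at 24 hours is enough to partly suppress hypermethylation at 48 hours. Renewing it in every well keeps the solvent comparison valid, but understates the infection's effect and leaves the compound less to reduce. The loss is invisible without undisturbed cultures.

1. Assign triplicate infected and mock wells to each of four conditions: compound, solvent, renewed medium alone, and no intervention.
2. Add soluble compounds without replacing the medium. Use V × C / (S − C), where V is well volume, C is final concentration and S is stock concentration. Reaching 50 µM in 500 µL takes 2.5 µL of a 10 mM stock.
3. Premix the stock or solvent with about 100 µL taken from the receiving well, return the mixture, and rock gently.
4. Where replacement is necessary, apply it equally to compound and solvent wells and retain the undisturbed group. Standardize volume, cell density and feeding times.
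5. Exclude DAPI-stained inclusions and measure nuclei individually. Since only a subset responds, give both intensities and the percentage above twice the uninfected mean for the same condition.
6. Verify hypermethylation in undisturbed infected wells. Use them as the reference for the loss caused by renewal and for any loss caused by solvent addition. Then assess compound against solvent.
7. Determine bacterial load from inclusion fluorescence or infectious progeny, because restricting growth can reduce methylation indirectly.

The evidence for the feeding effect is limited to H3K4me3 and H4K20me3 in HeLa cells, and restoration of demethylase cofactors is only a proposed explanation. The benefit of retaining the medium is an inference, which step 6 checks. The precaution may be unnecessary with other pathogens or for measurements within the first day.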